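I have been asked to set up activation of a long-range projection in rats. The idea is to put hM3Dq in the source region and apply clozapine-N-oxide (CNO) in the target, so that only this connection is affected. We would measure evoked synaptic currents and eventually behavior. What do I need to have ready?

The drug will be acting on terminals, and my confidence in hM3Dq comes from cell bodies. In rat slices, terminal application can take about a third off ventromedial prefrontal transmission to the basolateral amygdala. The outcome isn't consistent from lab to lab, so I can't predict either direction for our connection without checking.

Above all, I need receptor-free animals. Both groups will get channelrhodopsin and about six weeks of expression. I'll cut slices that leave out the source neurons and alternate groups on one fixed timetable. For each cell, I'll collect five stable minutes of submaximal light-evoked currents, add 10 μM CNO, and average the last five minutes. My measure is 100 × (CNO − baseline)/baseline. Any movement in controls means adding vehicle runs to sort rundown from off-target effects.

Optical terminal stimulation is my first backup, though I'd have to validate it and consider collaterals. I'll order both sets of constructs now and adopt terminal hM3Dq only on seeing an increase that the controls lack.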